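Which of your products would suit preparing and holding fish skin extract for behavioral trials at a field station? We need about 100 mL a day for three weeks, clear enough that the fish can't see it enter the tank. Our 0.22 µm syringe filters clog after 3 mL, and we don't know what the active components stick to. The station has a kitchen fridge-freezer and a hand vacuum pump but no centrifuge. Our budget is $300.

I don't sell products, but generic supplies will do this within budget. I'd buy a reusable 47 mm vacuum filter holder with receiver, a pack of glass fiber filters of about 1 to 1.5 µm, coffee filters, and polypropylene bottles. Allow roughly $120 for the holder, $80 for filters and $50 for containers, and check current prices. You need clarity rather than sterility, so you can drop the 0.22 µm step.

Score or chop the skin in cold water instead of blending it, and leave out the muscle, since fine debris and mucus cause the clogging. Let it settle in the fridge for 30 to 60 minutes, decant through a coffee filter, then pull it through rinsed glass fiber with the hand pump. Preparing a tenfold concentrate means filtering only about 250 mL for the whole study, and dilution makes any remaining haze fainter. Change filters as soon as they slow.

Because you don't know what binds the active components, no material is guaranteed safe. Before committing the batch, compare settled extract, filtered extract and a filtered water blank on a few fish each. If filtering costs activity, try a low-binding PES membrane of about 0.8 to 1.2 µm, or fall back on settling and fine nylon mesh, delivering the cue through the inflow where it is hard to see.

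Make one pooled batch and freeze it immediately in daily 10 mL portions, with a few spares and matching water blanks. Keep them at the back of the freezer in an insulated box with ice packs, which buffers the automatic defrost cycles. Each morning, thaw one, dilute it to 100 mL and keep it on ice, since activity can fade within hours when warm. Include a frozen and thawed portion in your pilot, and squirt some into a fishless tank against a dark background to confirm that the plume is invisible.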